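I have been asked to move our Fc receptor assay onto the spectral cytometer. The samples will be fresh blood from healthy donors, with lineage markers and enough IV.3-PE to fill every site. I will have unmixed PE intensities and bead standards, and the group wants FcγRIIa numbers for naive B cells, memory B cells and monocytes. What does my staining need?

Unmixing separates dyes, but it cannot tell me which receptor an antibody is sitting on. Saturating IV.3-PE binds B-cell FcγRIIb too, so I should expect inflated FcγRIIa numbers on this instrument as well. Using less antibody would leave real FcγRIIa uncounted.

I will cover FcγRIIb first with 10 µg/mL of unlabeled 2B6 N297Q, which suppresses that B-cell signal efficiently, and then stain at saturation. Labs do not all get the same result, so my first run will pair blocked and unblocked aliquots from each donor. The pre-block goes into my default protocol.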